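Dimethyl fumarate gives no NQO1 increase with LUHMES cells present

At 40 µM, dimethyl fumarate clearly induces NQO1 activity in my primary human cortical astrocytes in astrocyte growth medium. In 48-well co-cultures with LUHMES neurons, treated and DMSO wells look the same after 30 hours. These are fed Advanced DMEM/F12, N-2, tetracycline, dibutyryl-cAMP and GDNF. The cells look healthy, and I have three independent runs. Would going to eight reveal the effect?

Best answer: Five more runs would probably just confirm a ratio of 1. Your DMSO wells may already be fully induced, because Advanced DMEM/F12-based medium can activate Nrf2 in astrocytes. That happens without neurons, cAMP or GDNF, so try another base before omitting additives.

Spend the next plate on astrocytes only, keeping your density and timing. Run DMSO and dimethyl fumarate in growth medium, your current medium and Neurobasal/B-27. Make sure the highest readings are in the linear range.

Now compare the DMSO wells across media, dividing each by the growth-medium value. Also calculate drug over DMSO within each medium. An elevated baseline with no further induction points to saturation. Since NQO1 has other regulators, check that the elevation disappears with Nrf2 siRNA but survives non-targeting siRNA.

Keep a medium whose baseline resembles growth medium and where the drug still works. Neurobasal/B-27 with 20 mM added KCl is the leading candidate, on sparse astrocyte-only evidence. Confirm that your LUHMES cells differentiate and the co-culture responds, then calculate the number of runs from that response and its scatter.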